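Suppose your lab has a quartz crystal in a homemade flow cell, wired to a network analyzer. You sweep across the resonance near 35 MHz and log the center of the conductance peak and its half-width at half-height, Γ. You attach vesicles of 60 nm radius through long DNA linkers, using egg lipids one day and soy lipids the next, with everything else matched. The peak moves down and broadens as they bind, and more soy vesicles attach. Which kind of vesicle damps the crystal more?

You will be tempted to divide the broadening by the shift. But remember that bandwidth is dissipation under another name: ΔD = 2ΔΓ/f, where f is the resonance frequency. The liquid behaves the same however you read the crystal. Tethered vesicles feel one another's flow, so while the shift counts vesicles, the broadening grows only as their number to roughly the 0.85 power.

Your quotient therefore drops about a tenth with each doubling of coverage, penalizing soy simply for binding well. Nor can you extend a line to zero, as you would with directly adsorbed particles, because this curve keeps steepening as you approach the axis.

Here is what you do. Zero both signals just before attachment, convert to ΔD, and plot it against |Δf| on logarithmic axes, using binned points well clear of noise. Check for parallel lines with slopes near 0.85. Then take the geometric mean of ΔD/|Δf|^0.85 for each sample over a shared range. That is the prefactor a, and the larger one marks the stronger damper. If the lines aren't parallel, compare broadening at equal shift.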